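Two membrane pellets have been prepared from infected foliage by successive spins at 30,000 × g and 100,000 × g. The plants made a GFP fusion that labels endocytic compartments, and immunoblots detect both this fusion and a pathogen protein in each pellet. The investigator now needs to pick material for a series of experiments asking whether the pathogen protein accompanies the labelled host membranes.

Start with what each band measures. Let A be the cargo associated with bait-bearing compartments and U be all other cargo in that pellet. A crude blot reports A + U. After anti-GFP capture with recovery r, the eluate contains approximately E = r × A, provided background is low.

Because U is unknown, a strong crude band cannot predict E. Detecting bait does not help, since bait may sit on empty vesicles. Nor does the small diameter of a coated vesicle locate A, because plant clathrin persists as far as early endosomes, which probably explains why loaded compartments sediment early.

In practice, E comes mostly from the 30,000 × g material, with little from the 100,000 × g material. Make the slower pellet your default for immunopurification.

To verify this, resuspend both pellets without detergent and incubate equal tissue equivalents with separate bead aliquots. Measure eluted cargo E and eluted bait B. Compare E for yield and E/B to allow for unequal bait capture.

No fold advantage is established, and support is limited to a few effectors in one host and pathogen pair, so let your own eluates confirm the choice.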